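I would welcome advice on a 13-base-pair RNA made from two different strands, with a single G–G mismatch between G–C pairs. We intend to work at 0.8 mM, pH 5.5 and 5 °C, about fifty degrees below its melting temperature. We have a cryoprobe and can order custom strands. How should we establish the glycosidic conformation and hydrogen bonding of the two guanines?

Most people would first ask whether a mismatched duplex stays annealed, but your fifty-degree margin takes care of that.

I would think more about having two identical partners that may fill unequal roles. If either can take either role, they may keep trading, and trading on an awkward timescale smears out the very signals that distinguish the roles.

For guanines facing each other, those roles are commonly syn and anti. The syn H1′–H8 NOE ought to be about ten times the stronger, yet broadening can leave both bases looking anti. Your cold, acidic buffer can also keep an unbonded imino visible, tempting you to draw a bond too many.

Begin with an exchanging Hoogsteen pair, even if you see weak NOEs and two upfield iminos. Let the anti guanine donate from its imino and amino groups to its partner's O6 and N7, respectively, and leave the syn imino exposed. Then order one strand with N1-methylguanosine at the mismatch. Unable to donate an imino proton, that base should settle into syn. In an aromatic carbon–proton spectrum, look for its C8 roughly 4 ppm downfield of helical anti values. Accept the analogue as representative only if the syn imino disappears and the remaining iminos hardly shift.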